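A fly geneticist would naturally assume that when slow-growing cells occupy less of the developing wing, their neighbours are eliminating them more effectively. However, these cells cover less area in males, and nobody knows why. A male-heavy batch can therefore imitate stronger competition. In general, an average moves whenever its membership shifts between unlike kinds.

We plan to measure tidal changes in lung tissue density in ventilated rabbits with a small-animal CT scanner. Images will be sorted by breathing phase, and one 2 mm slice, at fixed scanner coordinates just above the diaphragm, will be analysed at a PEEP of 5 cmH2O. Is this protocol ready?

Match the parts before deciding.

| Fly wings | Lung scans |
|---|---|
| Two batches | Two breathing phases |
| Males and females | Tissue from different levels |
| Altered sex ratio | Caudal movement through the slice |
| Mean coverage | Mean density |

Flies can be separated by sex, whereas lung varies gradually and must be tracked or corrected.

The analogy gives no direction, but pigs offer a lead. Their lung above the diaphragm can gain about 3 HU per millimetre towards the hila, so inspiration imports denser tissue and the observed fall understates the real one. Reports from other labs are mixed, and rabbits may differ. If they are alike, this protocol would underestimate tidal aeration.

Before running it, do the following.

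- Reconstruct three adjacent slices from ongoing ventilation, excluding large vessels and bronchi.
- Fit inspiratory density against cranial position to get the rabbits' own gradient, g.
- Register the two phases to get caudal displacement, d.
- Estimate tissue change as observed change − g × d, and compare it with tracked tissue.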